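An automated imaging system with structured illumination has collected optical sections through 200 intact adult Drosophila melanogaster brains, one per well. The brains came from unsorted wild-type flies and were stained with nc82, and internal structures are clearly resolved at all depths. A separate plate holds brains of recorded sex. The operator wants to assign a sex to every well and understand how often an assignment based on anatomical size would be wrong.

These stacks include the dorsal protocerebrum, where dimorphism is strongest. Model size as a sex-specific mean plus equally spread normal variation. With means d standard deviations apart, a midpoint cutoff gives accuracy Φ(d/2), where Φ is the standard normal cumulative distribution. Glomeruli, with d around two, give roughly 85%. The combined male-enlarged regions, around six, exceed 99%. Therefore inspect raw slices first for a thicker ring around the mushroom body peduncle, arch above the central complex and lateral junction joining them, then a larger pars intercerebralis region. Learn these on recorded brains, and verify this instrument's accuracy blind on others.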